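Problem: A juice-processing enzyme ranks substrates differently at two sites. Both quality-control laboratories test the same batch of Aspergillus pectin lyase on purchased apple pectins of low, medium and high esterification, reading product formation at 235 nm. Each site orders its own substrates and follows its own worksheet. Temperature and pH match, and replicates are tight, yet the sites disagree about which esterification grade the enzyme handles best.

Likely causes: Pectins of the same grade can differ widely in chain length, which may predict the rate more strongly than methylation does. The worksheets may also specify different substrate concentrations. Esterification often affects Km much more than Vmax, so a ranking can flatten or flip as concentration rises. Further replicates will fix neither cause.

Remedy:

1. Run every lot on a size-exclusion column with pullulan standards. Record number-average molecular weight and flag broad or low-mass peaks.
2. Replace catalog grades with measured methylation, the molar ratio of methanol released by saponification to galacturonic acid.
3. Share three long-chain lots with matching size profiles and widely spaced methylation between the sites.
4. Measure initial rates across 0.01–2 mg/mL and fit v = Vmax·S/(Km + S). Compare Km and Vmax/Km, or only the initial slope if the curve never nears saturation.
5. Quote size and concentration with every ranking.

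The link with size is correlational and varies by enzyme. Test it by comparing long and short lots of equal methylation.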